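The gas in an anaerobic chamber holds only a few percent hydrogen. Stain a gel for hydrogenase activity there, and some enzyme complexes appear while others stay invisible. Under pure hydrogen, missing bands can emerge, probably because different forms need different amounts of the gas to work or reactivate.

Now consider testing a rat's chin with calibrated filaments while it eats. The usual paw series ends at 15 g, and many animals won't withdraw until pressed harder. Their thresholds lie beyond the kit. In each case, customary conditions make a difference of degree look like presence versus absence.

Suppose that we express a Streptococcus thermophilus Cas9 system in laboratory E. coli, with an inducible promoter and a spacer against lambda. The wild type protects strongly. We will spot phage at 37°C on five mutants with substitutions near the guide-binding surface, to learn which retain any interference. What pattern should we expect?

Once again, conditions that suit a strong performer are being applied to unknown ones, and everything below threshold will share one score. An impaired Cas9 could be our invisible band or unflinching rat. I would suspect that some mutants will look wholly unprotected while still cutting DNA, leading us to count too many residues as essential.

That suspicion has some support from E. coli Cascade, where plaques can miss weakened interference even though the parent's effect is much larger against phage than plasmids. What helps there is switching to transformation, rather than turning up a stimulus. For Cas9, we must check.

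Induce the cells before making them competent. Electroporate about 10 ng each of empty vector, target plasmid and a verified escape derivative, in three independent batches with wild-type and no-spacer controls. Put a known weakened variant through both assays to compare their sensitivity. Any reproducible, target-specific drop in colonies counts as interference, whatever the plaques show.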